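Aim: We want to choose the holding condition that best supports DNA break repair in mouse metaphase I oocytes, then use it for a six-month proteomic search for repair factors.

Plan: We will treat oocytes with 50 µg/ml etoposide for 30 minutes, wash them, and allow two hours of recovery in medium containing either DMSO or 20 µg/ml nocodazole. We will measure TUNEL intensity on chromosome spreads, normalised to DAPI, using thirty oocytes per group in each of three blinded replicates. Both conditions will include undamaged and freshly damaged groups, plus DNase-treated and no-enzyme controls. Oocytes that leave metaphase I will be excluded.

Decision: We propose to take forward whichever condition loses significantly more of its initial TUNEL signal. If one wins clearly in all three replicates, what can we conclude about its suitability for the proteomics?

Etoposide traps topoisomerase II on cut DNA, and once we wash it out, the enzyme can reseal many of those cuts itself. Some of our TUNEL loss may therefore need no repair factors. Resealing would at least close the breaks, and it should occur in both media. Could the signal also fall while the breaks stay open? TUNEL requires an enzyme to reach DNA ends inside chromatin. Nocodazole at this dose removes the spindle, and broken chromosomes held for two hours without one may collapse or repack in ways that hide their ends. That would look exactly like better repair.

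Our controls would not exclude it. Undamaged oocytes have no such breaks, freshly damaged ones have not spent two hours recovering, and DNase creates plenty of new, accessible ends. DAPI corrects for DNA amount rather than access, and a labelling artefact could repeat in every replicate.

A clear win would therefore show only greater loss of labelling, and a nocodazole win would be particularly suspect. We should reserve oocytes from each group for a neutral comet assay, where lysis removes the dependence on enzyme access, and inspect the spreads for disorganised bivalents. We will commit to the proteomics only in a condition whose comet tails confirm that more damage has gone.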